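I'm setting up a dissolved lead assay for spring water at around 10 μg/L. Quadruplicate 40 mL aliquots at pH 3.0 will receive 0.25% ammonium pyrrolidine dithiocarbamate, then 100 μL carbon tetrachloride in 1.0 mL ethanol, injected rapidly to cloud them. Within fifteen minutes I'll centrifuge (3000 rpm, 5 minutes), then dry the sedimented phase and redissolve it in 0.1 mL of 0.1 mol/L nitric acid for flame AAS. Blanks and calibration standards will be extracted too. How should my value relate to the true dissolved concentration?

Pyrrolidine dithiocarbamate binds lead rapidly at pH 3, forming a neutral complex that strongly prefers carbon tetrachloride to water. When you inject the solvent mixture, the ethanol dissolves into the sample and leaves the carbon tetrachloride as a cloud of tiny droplets with a very large combined surface. Centrifuging collects those droplets and the lead they contain.

Could an aliquot spun promptly recover less than one left for fifteen minutes? That would require transfer into the droplets to take minutes. Here the complex has only tens of micrometres to travel, and with a diffusion coefficient of roughly 500 μm² per second, that takes seconds. Extraction is essentially at equilibrium by the time you have loaded the centrifuge, so differences in delay within your window won't matter.

Your value should therefore agree with the true dissolved concentration, about 10 μg/L, within ordinary analytical scatter. Each aliquot contains about 0.4 μg of lead, which gives up to 4 mg/L in the final 0.1 mL. That is comfortably measurable by flame AAS with the small volume introduced as a discrete pulse. Recovery will be somewhat below 100%, but your standards undergo the same proportional losses, and the extracted blanks account for reagent lead.

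Read the samples against the standards' original aqueous concentrations, with no further enrichment or recovery correction, and report the mean and standard deviation of the four aliquots.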